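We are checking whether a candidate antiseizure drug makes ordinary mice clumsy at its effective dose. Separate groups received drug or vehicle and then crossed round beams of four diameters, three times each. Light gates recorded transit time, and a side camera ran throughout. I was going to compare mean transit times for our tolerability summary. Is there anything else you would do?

The same transit time can come from two quite different movements. A slightly uncoordinated mouse may shuffle along on its belly about as quickly as another walks, and light gates cannot tell them apart.

Give the footage to a scorer blinded to treatment, with three labels agreed in advance. Use "walk" for stepping on top with the abdomen clear, "crawl" for dragging it or clasping the beam, and "fail" for falls, jumps and rescues.

Work out the fraction of all attempts that each mouse walked, failures included. Then compare the numbers of treated and vehicle mice with at least two walks, using Fisher's exact test at 0.0125 for each diameter. Avoid pooling diameters, because an effect limited to the middle or smallest beams would be diluted. Tabulate times and slips by label.

If dosing increases crawling, check for weakness on a hanging wire and confirm with ladder stepping patterns. Support for fast crawling comes from a single mutant line and is inconsistent across labs, so test it under your drug by comparing both styles' times at one diameter.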